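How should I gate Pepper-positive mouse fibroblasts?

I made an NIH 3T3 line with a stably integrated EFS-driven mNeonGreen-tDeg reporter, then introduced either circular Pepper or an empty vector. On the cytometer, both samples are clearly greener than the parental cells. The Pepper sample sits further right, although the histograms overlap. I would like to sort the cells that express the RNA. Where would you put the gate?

Two green populations typically arise when cells make reporter faster than they can degrade it, so it accumulates even without Pepper. No gate will cleanly separate that overlap. Fix expression first.

EFS can be too strong despite its moderate reputation. For transient HEK293T work, expect about twofold activation from it, versus tenfold from UbC and sixfold from the weaker miniCMV. The evidence is thin, the overload is inferred, and stable mouse lines may rank differently.

Make UbC and miniCMV lines and measure each with and without Pepper at your sorting time, keeping aptamer expression comparable. Divide mean fluorescence with Pepper by the mean without it. Say whether you subtracted autofluorescence, because that raises the ratio. Take the highest ratio with a nearly dark control and enough signal to sort.

Also confirm that the degron works. It should remove roughly 90% of the fluorescence of an untagged reporter under the same promoter, with partial rescue by MG132. If a correct construct still glows, compare transcripts by qRT-PCR and go weaker.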